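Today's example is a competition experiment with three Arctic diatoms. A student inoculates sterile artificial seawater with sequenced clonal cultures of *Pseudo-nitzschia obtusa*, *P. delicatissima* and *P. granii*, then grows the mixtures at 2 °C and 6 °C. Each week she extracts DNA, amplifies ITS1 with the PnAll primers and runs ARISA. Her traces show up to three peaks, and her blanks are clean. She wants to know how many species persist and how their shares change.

Can she simply count the peaks and divide by their sum? Ask first what DNA could be in the tube. In natural Arctic seawater, these primers also amplify *Fragilariopsis oceanica*, whose 190 bp product falls within the *Pseudo-nitzschia* size range. Other polar genera may contribute too. With a field sample, you would have to identify peaks before letting them into the species count or the denominator.

But her flasks began as sterile medium and received three known clones. There is no source of *Fragilariopsis*, so the ordinary calculation is right.

She matches the peaks to her cultures, expecting calibrated sizes of 147 bp for *P. obtusa*, 168 for *P. delicatissima* and 180 for *P. granii*. The number of peaks is the number of species detected. Each share is that peak's height divided by the summed heights in the trace, and she plots those shares against time for each temperature. She should label the axis as the proportion of amplified ITS1 copies, because species need not carry equal numbers of copies per cell.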